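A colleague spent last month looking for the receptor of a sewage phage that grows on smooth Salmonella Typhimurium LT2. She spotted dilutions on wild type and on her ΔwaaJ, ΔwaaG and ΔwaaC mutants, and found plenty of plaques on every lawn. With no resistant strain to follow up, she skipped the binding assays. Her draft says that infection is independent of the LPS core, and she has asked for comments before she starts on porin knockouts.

The draft's claim does not follow, because these lawns could all plaque even if wild-type infection strictly required a core sugar. Each deletion also removes O-antigen, which can uncover a protein receptor that the phage cannot reach on LT2.

The missing strain is ΔwaaB, which loses the branch galactose (Gal II) but keeps O-antigen. She should build it, complement it, and confirm a wild-type ladder on a silver-stained gel. She also needs ΔwaaL, which is rough with a complete core. Titres on the truncations should be divided by the titre on ΔwaaL, and titres on smooth strains by that on LT2.

She should then measure adsorption on every strain, including those that plaque, since plaques can hide poor binding. Starting with 0.01 phage per cell for 20 minutes, the adsorbed fraction is 1 − (supernatant titre / cell-free control titre).

If ΔwaaB resists and complementation restores infection, the normal route needs Gal II. If it stays sensitive, only that sugar is cleared. Her porin knockouts belong in both smooth and rough backgrounds.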